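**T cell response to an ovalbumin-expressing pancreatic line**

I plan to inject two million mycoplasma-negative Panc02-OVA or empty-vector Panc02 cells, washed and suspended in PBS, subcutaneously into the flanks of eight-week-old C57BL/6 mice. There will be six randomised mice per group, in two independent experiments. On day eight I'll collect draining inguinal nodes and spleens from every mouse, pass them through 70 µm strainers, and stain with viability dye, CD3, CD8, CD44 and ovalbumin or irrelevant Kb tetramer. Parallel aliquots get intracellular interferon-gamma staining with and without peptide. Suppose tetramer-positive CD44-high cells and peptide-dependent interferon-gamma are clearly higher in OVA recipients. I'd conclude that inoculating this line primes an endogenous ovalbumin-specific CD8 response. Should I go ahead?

Let's start with what the readouts require. The tetramer detects CD8 cells recognising SIINFEKL on H-2Kb, so we need a host with that allele and no tolerance to ovalbumin. C57BL/6 mice meet both conditions. Panc02 also comes from this background, so we have little reason to expect a strong alloresponse to muddy the comparison.

We might worry that Panc02 presents antigen poorly or builds a suppressive tumour environment. However, host dendritic cells can cross-present ovalbumin from injected cells, so priming need not depend on the tumour's own MHC. We are also sampling nodes and spleen, and adding peptide directly for restimulation. Suppression could shrink the response, but it would not create the positive result we are imagining. Day eight is a reasonable time to catch endogenous expansion, and mechanical dissociation recovers lymphocytes well from these organs.

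Could the injection itself mislead us? Two million cells bring debris and perhaps residual serum proteins, but the cells are washed and mycoplasma-negative, and the empty-vector group receives the same insult. The irrelevant tetramer and viability dye address sticky staining, while the no-peptide aliquot reveals bystander interferon-gamma. Peptide stimulation can downregulate the T cell receptor and hide tetramer binding, but using parallel aliquots avoids that.

The subtler possibility is that cells dying just after injection supply most of the antigen. That would matter if we claimed that an established pancreatic tumour primes T cells, or that those T cells control its growth. Our claim is only that inoculating this line primes a response, which holds whether the antigen comes from living or dying cells. With no transferred T cells, the responders must be endogenous.

I'm confident that the risk of a misleading positive is low. We should go ahead as planned, and if both readouts are clearly higher in OVA recipients, the conclusion is supported as worded.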